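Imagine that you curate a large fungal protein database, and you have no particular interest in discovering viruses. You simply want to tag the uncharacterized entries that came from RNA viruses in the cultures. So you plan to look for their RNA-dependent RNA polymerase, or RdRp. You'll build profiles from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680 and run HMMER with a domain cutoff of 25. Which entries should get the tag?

You might say all the hits, since both families have viral names. But those profiles, at that cutoff, mostly bring back proteins that look like reverse transcriptases, or RTs. You can end up with roughly ten tags for every one you had grounds for.

Why? Our best guess lies in the alignments themselves, which each contain RT-like sequences alongside the RdRps. Whatever the reason, you want to offer every protein both alternatives.

So make a tree from each alignment. The group with the named RdRps gives you one profile. The group with the maturases and group II intron proteins gives you another, for RT. Now score each hit against both, and keep it only if RdRp comes out ahead. That comparison is the thing to remember from today. Researchers do use it, although they haven't established how many real RdRps it costs or whether a stricter cutoff would do as well.

Finally, throw out anything that BLAST matches strongly to an RT or whose core PalmScan finds RT-like. Tag the rest as candidate viral polymerases.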